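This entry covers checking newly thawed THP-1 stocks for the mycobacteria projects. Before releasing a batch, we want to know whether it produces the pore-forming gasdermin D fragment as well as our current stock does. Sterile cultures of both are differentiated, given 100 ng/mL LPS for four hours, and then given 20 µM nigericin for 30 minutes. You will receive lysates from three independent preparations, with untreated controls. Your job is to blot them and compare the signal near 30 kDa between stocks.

Use standard densitometry for this check. Band assignment needs extra care when THP-1 cells have been infected with mycobacteria, because a second gasdermin D fragment can appear just beneath the canonical one and react with the same antibodies. Those samples need an LPS plus nigericin lysate alongside them to identify the right band. The cultures here are sterile and have received exactly that treatment, so their roughly 30 kDa product can be read directly as the canonical fragment.

1. Load 20 µg of protein per lane on a 12% Bis-Tris gel, keeping both stocks from each preparation together. Sharing a membrane prevents differences between blots from looking like differences between stocks.

2. Include the untreated controls. They show whether either stock is cleaving gasdermin D before stimulation.

3. Transfer, then probe for gasdermin D and actin. Keep the full-length protein in view, because a weak fragment signal may reflect a shortage of precursor.

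4. Capture an exposure within the detector's linear range. Saturation compresses differences and can make a poorly responding batch look acceptable, so this is the step to watch most closely.

5. Place equal boxes around the fragment in each lane and subtract nearby background. Consistent boxes keep membrane haze from favoring either stock.

6. Divide each value by the background-subtracted actin signal from its lane. This corrects for modest loading differences.

7. Calculate relative response as (fragment/actin in stimulated new cells) divided by (fragment/actin in stimulated current cells). Avoid using untreated lanes as the denominator, since their signal is usually at background.

8. Record all three ratios and compare their mean and spread with the project's acceptance range. Independent preparations help distinguish a weak stock from one poor differentiation.

9. Enter the result as gasdermin D cleavage in the stock record. The blot measures fragment abundance, while cell death requires its own assay.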